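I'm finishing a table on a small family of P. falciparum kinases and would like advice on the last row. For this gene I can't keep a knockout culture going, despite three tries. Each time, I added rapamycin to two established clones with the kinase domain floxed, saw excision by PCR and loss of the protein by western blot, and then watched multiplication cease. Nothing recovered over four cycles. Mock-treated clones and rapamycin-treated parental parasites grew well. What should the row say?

Write "Essential for asexual growth under our culture conditions". I would withhold that label if your three tries had been selections that never produced an integrant, since a construct or locus problem can defeat every attempt at a dispensable gene. You began with established clones, confirmed that the domain and protein were gone, and then saw proliferation stop. That is the evidence the label requires. Cite conditional excision in the row, show the PCR, blot and control growth curves, and include the gene in your essential total.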